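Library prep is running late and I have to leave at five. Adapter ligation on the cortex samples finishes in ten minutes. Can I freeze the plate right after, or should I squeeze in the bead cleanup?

Freeze it. In most standard preps, adapter-ligated DNA or cDNA keeps well overnight at -20, and a rushed bead cleanup is more likely to cost you material than a night in the freezer.

Use these ten minutes to check the stopping points in your kit's protocol, since there may be one short step to finish first. With NEBNext hairpin adapters, do the USER incubation, 15 minutes at 37, before freezing. With TruSeq, add the Stop Ligation Buffer, though its listed stopping point comes after cleanup. If your kit only allows a pause after the beads and these samples are irreplaceable, the safest option is to ask a colleague to finish. Otherwise, I'd only start if you have a clear 30 minutes for a single cleanup, or an hour for a double.

When the incubation ends, spin the plate briefly, cover it with a foil seal rated for freezing, and press firmly around the edge wells. Put it flat at -20, labelled as ligated but not cleaned. Don't leave it in the cycler overnight, where continued ligation can add adapter dimers, and don't add the beads in advance, because freezing damages them.

Tomorrow, give the beads 30 minutes to reach room temperature and make fresh 80% ethanol. Thaw the plate on ice, spin it, and mix well, since ligation buffer is viscous, then go straight into cleanup at the usual ratio. If the final traces show an adapter dimer peak at roughly 120 to 150 bp, an extra 0.8 to 0.9x cleanup usually removes it from standard libraries. Note the pause in your batch records, particularly if other cortex plates went straight through.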